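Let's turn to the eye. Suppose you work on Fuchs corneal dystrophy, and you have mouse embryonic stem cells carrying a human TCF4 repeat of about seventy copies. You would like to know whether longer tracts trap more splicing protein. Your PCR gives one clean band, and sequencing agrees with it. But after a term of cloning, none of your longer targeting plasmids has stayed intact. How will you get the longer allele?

You let the cells lengthen the one they already have, by breaking both strands next to it with wild-type Cas9. Many of you would choose a nickase, because it sounds gentler. It does expand C9orf72 repeats, but at TCF4, as at FXN, you may get no expansions at all. Nobody knows why. With a full cut, expect a few percent of clones to grow.

So aim one guide at unique DNA about fifteen bases from the tract. Mix 230 picomoles of it with 120 picomoles of Cas9 protein, and electroporate two million cells. You need no donor. Ten days later, pick two or three hundred colonies and run PCR across the repeat, with the parent and untreated subclones for comparison.

A blank lane is not an expansion, because you may have deleted a primer site. Confirm bigger bands with long reads, and look for indels in both flanks.

Now, the data here are sparse, and labs don't all agree. Count the expansions on your first plate and see whether it holds for you.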